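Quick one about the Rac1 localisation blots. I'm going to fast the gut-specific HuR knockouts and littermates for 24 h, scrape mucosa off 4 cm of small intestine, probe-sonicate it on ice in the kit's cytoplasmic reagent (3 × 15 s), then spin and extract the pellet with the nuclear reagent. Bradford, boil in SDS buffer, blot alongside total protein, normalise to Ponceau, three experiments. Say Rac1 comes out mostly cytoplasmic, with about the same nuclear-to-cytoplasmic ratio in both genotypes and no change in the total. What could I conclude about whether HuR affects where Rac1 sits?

Let's start with what the kit needs: the plasma membrane must open while the nuclei stay whole, so that the spin can separate them from cytoplasm. It achieves that with swelling and mild detergent. We are adding 45 seconds of probe sonication before that spin.

We can compare the scales. A probe delivering roughly 5 W puts about 200 J into perhaps a millilitre, through cavitation that shears chromatin into pieces far smaller than a nucleus of 5–10 μm. A few such bursts are a standard way to break nuclei deliberately, and ice only limits the heating. We should expect most nuclei to rupture. Soluble Rac1, at 21 kDa, diffuses across a few micrometres in about a second or less, whereas handling and spinning take minutes. Sheared chromatin and envelope fragments will partly stay in the supernatant too.

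Would that be enough to hide a real effect? Suppose, for illustration, that 10% of Rac1 is nuclear in controls and 20% in knockouts. If nine-tenths escapes, we retain 1% and 2%. Now suppose debris, brush borders and unbroken cells bring 5% of the Rac1 into each pellet. We see 6% against 7%, and a doubling has almost vanished. Bradford and Ponceau equalise protein loading but cannot tell us where that protein came from.

So we could conclude nothing about HuR and Rac1 localisation, because mostly cytoplasmic Rac1 with similar ratios is what this preparation would probably give either way. The unchanged total still stands for fasted mucosa, provided it comes from unfractionated lysate. We should replace the sonication with gentle Dounce homogenisation, confirm intact nuclei under the microscope, and wash them before extraction. Then we blot both fractions for tubulin, lamin B, a soluble nuclear protein and a plasma membrane marker, since lamin can pellet even from broken nuclei.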